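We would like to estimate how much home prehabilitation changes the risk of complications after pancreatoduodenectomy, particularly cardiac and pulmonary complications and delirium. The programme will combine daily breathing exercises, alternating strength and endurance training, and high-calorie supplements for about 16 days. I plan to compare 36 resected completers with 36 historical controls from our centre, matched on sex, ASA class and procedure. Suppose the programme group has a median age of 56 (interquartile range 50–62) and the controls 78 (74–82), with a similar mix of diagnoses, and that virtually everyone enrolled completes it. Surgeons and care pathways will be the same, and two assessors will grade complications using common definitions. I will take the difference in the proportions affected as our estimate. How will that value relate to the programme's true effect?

At first sight, the difference in proportions looks like a fair estimate of the programme's effect. The groups share surgeons, pathways and outcome definitions, have similar diagnoses, and are matched on sex, ASA class and procedure. Analysing only completers could select fitter patients, but that matters little when virtually everyone finishes.

What undoes this reading is age. The programme group is 22 years younger at the median, and the interquartile ranges are far apart: three quarters of participants are 62 or younger, while three quarters of controls are 74 or older. Age is a strong predictor of precisely the outcomes you have chosen. Delirium is much more common after major surgery in the late seventies than in the mid-fifties, and cardiac and pulmonary complications also rise as physiological reserve declines. ASA class is too coarse to capture those differences in frailty and cognition.

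The younger group would therefore be expected to do better even if the programme did nothing. As a rough illustration, delirium risks of 5% in younger patients and 20% in older patients would yield an apparent benefit of 15 percentage points from age alone. That could easily match or exceed anything achieved by 16 days of training and supplements.

Regression adjustment will not reliably repair this. With only 36 patients per group, few events and little overlap in age, the model would depend mostly on extrapolation. Instead, draw new controls from your centre's records, matching on age to within about five years as well as on your existing criteria. If there are too few younger controls, enrol older patients in the programme or, better still, randomise concurrently.

As designed, your estimate will be biased towards benefit, probably substantially, and could make an ineffective programme look protective. It should not be reported as the effect of prehabilitation.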